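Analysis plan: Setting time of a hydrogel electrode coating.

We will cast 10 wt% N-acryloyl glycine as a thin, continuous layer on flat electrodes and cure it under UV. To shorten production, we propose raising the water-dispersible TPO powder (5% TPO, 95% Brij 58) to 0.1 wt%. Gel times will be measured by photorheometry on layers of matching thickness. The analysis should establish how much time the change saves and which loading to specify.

We will take each gel time at the crossover of the storage and loss moduli, hold lamp intensity constant, and report the ratio of mean times with its confidence interval. The higher loading should roughly halve the gel time. This much powder is harmful when making microfluidic particles from 25 wt% monomer, where it drives the size coefficient of variation above 50% and 0.001 wt% is the right choice. Our coating is cast as a continuous film, so droplet uniformity never enters into it. We will specify 0.1 wt% as proposed.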